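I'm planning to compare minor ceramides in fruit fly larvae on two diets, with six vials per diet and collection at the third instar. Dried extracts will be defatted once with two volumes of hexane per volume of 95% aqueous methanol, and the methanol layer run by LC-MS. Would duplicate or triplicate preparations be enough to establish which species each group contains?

Before counting replicates, notice that every one passes through the same discarding step. When removal favours a certain part of the target, repetition makes a biased result more precise. Retinas trimmed for mounting illustrate this: their sparse margins are lost, so density reads high and total cell number low, however often you count.

Your hexane is the trimmed margin, and it probably carries ceramides away with the fat. Minor species could fall below detection in all three preparations and be confidently declared missing.

Settle the water content first. In mouse pancreas, ceramide signal drops by more than half between 0% and 5% water, without an evident chain-length pattern. At 2% it drops by roughly a quarter, and triglyceride removal is already good. Fatty larvae may differ, so partition a pool from each diet in triplicate at all three levels, and measure both layers. Take the driest mixture that removes enough fat, probably 2%, and use its variability to decide how many preparations you need.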